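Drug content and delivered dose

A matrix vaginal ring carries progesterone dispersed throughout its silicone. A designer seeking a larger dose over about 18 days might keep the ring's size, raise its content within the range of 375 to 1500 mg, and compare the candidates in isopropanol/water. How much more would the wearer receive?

She would receive hardly any more. Across this range, these rings release about three times as much into the solvent, yet nearly the same amount during wear. Forecasts proportional to content or solvent release therefore run high.

Delivery is measured by subtracting the drug left in a used ring from its original content. Do this for a few rings at two contents at least twofold apart, worn equally long and far from empty. Where the amounts are alike, predict exposure by slowing each content's laboratory curve until it reproduces its own worn result.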